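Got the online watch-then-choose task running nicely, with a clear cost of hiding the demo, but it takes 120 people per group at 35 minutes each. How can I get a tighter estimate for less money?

Go within subjects, with everyone doing both visible and hidden rounds. If the two scores correlate at 0.5 and are about as variable as now, 60 people match your current 240, and 80 to 100 beat them.

1. Use four counterbalanced blocks with fresh layouts. Pilot about 30 people, since expecting hidden demos may change how they watch visible ones.
2. Cut luck by giving both conditions matched layouts and scoring choices by expected payoff.
3. Subsample your existing trials to see where precision levels off, then trim rounds, animations and instructions accordingly.

Before cutting the sample, plot individual scores. Hiding a demo can lead a minority to copy it whole, misses included. If they drive your cost, precision depends more on people than rounds, so expect smaller savings.

If carryover shrinks the effect, keep separate groups and add a five-minute visible-demo baseline as a covariate. A correlation of 0.7 with the outcome roughly halves the sample you need.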